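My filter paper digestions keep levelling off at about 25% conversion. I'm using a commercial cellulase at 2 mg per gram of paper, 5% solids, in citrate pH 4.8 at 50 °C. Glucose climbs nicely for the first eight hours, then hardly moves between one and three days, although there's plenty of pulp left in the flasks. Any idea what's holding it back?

My best bet is that you're running out of active enzyme. A dose of 2 mg/g is low for filter paper, and so little protein is easily inactivated at the air-liquid surface during shaking at 50 °C, just as the remaining cellulose gets harder to digest. Try 10 mg/g, or keep your dose and add 1 g/l Tween 20 or BSA, with gentler shaking and less headspace.

Next comes product inhibition. You have about 14 g/l glucose, enough to slow things, and cellobiose is a much stronger inhibitor. Older preparations such as Celluclast need extra β-glucosidase, typically about two units per filter paper unit.

To tell these apart, divide a stalled digest into four. Leave one portion alone, give one fresh cellulase, give one β-glucosidase, and spin the last and replace its liquid with fresh buffer. Measure the glucose gained over 24 hours. A jump with β-glucosidase points to cellobiose, recovery in fresh buffer points to product inhibition generally, and a response only to cellulase means too little active enzyme. Tween won't revive dead enzyme, so test it from the start in a new flask.

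Check the final pH too, since microbes can acidify the flasks and consume glucose. If it has fallen, use sterile materials. If nothing helps, shred the paper finely and drop to 2% solids to improve mixing and dilute the products.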